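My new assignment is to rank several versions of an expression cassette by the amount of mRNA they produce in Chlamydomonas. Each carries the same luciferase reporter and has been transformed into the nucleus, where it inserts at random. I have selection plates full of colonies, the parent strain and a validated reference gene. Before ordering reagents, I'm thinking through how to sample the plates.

A quick RT-qPCR on scraped plates could declare the cassettes equal when they aren't. Often most resistant colonies express nothing, leaving pooled transcript so near background that ratios shrink, even where luciferase separates those same pools. This has little direct evidence behind it, and labs disagree, so I need to see how my material behaves.

Since the expressing share can be below 5% or near 80%, measuring it comes first. I'll test an equal number of random clones per cassette, starting around 160, for parent-subtracted activity per unit chlorophyll fluorescence. Should few light up, I'll regrow each cassette's five strongest, confirm their activity, and pool equal cell numbers for DNase-treated RNA. Fresh transformations will supply replicates.

After normalizing Cq to the reference gene and then to the control cassette, I'll calculate 2^(−ΔΔCq). I'll trust it only if amplification is well separated from parental and no-reverse-transcriptase controls and mRNA rises with activity. My ranking will then apply to top expressers, with the expressing share and unscreened pool luminescence reported next to it.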